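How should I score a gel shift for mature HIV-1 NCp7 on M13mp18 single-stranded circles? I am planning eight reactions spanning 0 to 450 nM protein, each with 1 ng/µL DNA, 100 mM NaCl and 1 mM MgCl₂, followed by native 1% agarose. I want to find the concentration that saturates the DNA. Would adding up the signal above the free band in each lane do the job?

On these circles, bound DNA runs faster than free DNA, because NCp7 pulls each coil into a compact particle. Your sum would leave out the shift itself.

Follow the band below the free position and find where its advance levels off. You have about 3 µM nucleotides, so expect saturation around 300–375 nM protein. Tally trailing smears and well signal separately, as aggregation. If they take over, keep your salt and magnesium and dilute protein and DNA together at one NCp7 per 10 nucleotides. Report the plateau of the fast band as saturation.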